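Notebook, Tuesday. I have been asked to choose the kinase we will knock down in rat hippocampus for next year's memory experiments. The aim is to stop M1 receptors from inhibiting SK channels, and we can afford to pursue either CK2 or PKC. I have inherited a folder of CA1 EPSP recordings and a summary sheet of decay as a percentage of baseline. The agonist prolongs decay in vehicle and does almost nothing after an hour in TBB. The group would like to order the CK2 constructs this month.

The natural move is to read the flat TBB column as a block and pick CK2, but those percentages use a baseline recorded after TBB had already acted. CK2 inhibitors slow EPSP decay themselves, and TBB does so even with SK channels blocked. A stretched EPSP may have little room to stretch further, although the agonist is still removing about half the SK current. I could commit us to a year on the wrong kinase.

I will pull the time constants in milliseconds from the folder today. Steady input resistance won't reassure me, since it misses this effect. The order itself has to wait for direct current measurements.

1. I will give separate slices at least an hour in vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 200 nM Go6976 for PKC.
2. I will use perforated patch, with 80 μg/ml gramicidin in a potassium-based internal, and bath-apply 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.
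3. I will step from −50 to +10 mV for 100 ms and measure the outward tail back at −50 mV, at baseline, in agonist and finally in 100 nM apamin.
4. For each cell, I will calculate the surviving SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin), then compare each inhibitor with vehicle using confidence intervals.

If both CK2 inhibitors push F toward 1, I will recommend CK2. If only Go6976 does, I will recommend PKC, noting that a small sample cannot exclude some CK2 contribution and that somatic tails may miss events in spines.

Findings from other groups are mixed, so I should see whether the drug behaves this way in our hands. I will wash TBB onto untreated cells for 20–30 minutes, then repeat with apamin already present. Further slowing in apamin would make the inherited block inconclusive.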